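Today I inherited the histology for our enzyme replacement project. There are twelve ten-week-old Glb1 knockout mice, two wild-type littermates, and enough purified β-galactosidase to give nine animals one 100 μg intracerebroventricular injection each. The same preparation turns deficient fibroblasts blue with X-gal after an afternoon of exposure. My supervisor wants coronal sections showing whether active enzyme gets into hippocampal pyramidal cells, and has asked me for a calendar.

The date that matters most is the harvest. Our fibroblasts tempt me to take brains the following morning, but those cells are bathed directly in enzyme. In the brain, first-day staining is mostly perivascular, and neurons need roughly two days. I could mistake a working injection for a failure.

I will therefore harvest six treated mice at 48 hours and three at 96 hours. Onset is not our question, so none go to the first day. The 48-hour figure has limited support and may not be the peak. My later group is an extrapolation that will check for slower arrival.

Will the activity last? The fraction left is 2^(−t/H), with t the wait and H the intracellular half-life. Borrowing nine days from fibroblasts, I get about 86% at two days and 73% at four. Neurons may differ, but that risk seems small.

I will grade the pyramidal layers and vessels separately, against the wild types and the three untreated knockouts. If only vessels are blue, I will look later before touching the dose.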